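Vaccine screens in mice are meant to pick out tumour self-antigens that rouse killer T cells. I read that these responses can grow for weeks after the customary antiviral peak, possibly because antiviral cells compete early on. My general takeaway is that a deadline inherited from fast cases eliminates slow, competent ones.

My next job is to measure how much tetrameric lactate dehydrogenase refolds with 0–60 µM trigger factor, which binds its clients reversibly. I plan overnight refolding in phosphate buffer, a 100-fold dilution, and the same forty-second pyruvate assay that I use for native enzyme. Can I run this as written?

My forty seconds could be that early screen, with the high-chaperone samples as the rejected antigens. In GAPDH refolding, trigger factor holds nearly native subunits and delays their assembly after dilution, sometimes beyond ten minutes. Initial rates thus undercount more at each higher concentration. I only suspect this for my enzyme, but I could wrongly report inhibited folding.

So I'll first follow the 60 µM sample every 15 seconds for up to an hour, making sure that NADH and pyruvate last. An assembly lag should shrink with less chaperone. I'll set the recording time well past any lag, hold enzyme and dilution constant, and calculate each yield from the steepest straight segment, blank-corrected and divided by the native value.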